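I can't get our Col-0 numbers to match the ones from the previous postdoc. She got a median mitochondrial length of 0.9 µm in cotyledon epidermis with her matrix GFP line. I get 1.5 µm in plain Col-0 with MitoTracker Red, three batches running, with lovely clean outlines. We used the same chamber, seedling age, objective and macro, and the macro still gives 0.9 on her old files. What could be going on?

My best bet is the dye. MitoTracker Red can make Arabidopsis mitochondria look larger and more elongated than a matrix fluorescent protein does, so her 0.9 µm is probably closer to the native length. The mechanism is uncertain, and the loading soak can also change their shape and movement. Clean outlines and three matching batches don't rule this out, because every stained sample shares the bias.

The two labels may also measure differently. A brighter or saturated signal enlarges masks and joins neighbours, while dim or uneven GFP can lose thin ends and split tubules. The longer red wavelength alone won't add 0.6 µm. The other possibility is that her line really has shorter mitochondria, through strong expression of the marker or a different background.

You can separate these in one session. Grow her line beside your Col-0 and image hers untreated, mock loaded with DMSO, and stained, collecting green and red sequentially by line. Include stained Col-0, and use about five seedlings per group.

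If GFP lengths rise after staining, the dye is responsible, or the handling if the mock rises too. Try 25 to 100 nM for 10 to 15 minutes in a shallow dish, rinse, and image promptly at low power. If that still shifts them, try 20 to 50 nM TMRM. Retest either against the mock in the GFP channel, since real elongation shows in both colours and matching outlines won't clear a dye.

If the same mitochondria measure 0.9 in green and 1.5 in red, it's a labelling or measurement difference. Overlay the masks, remove any saturation and check the threshold against hand tracing. If her line stays short in both channels while Col-0 is long, the difference is in the line, and an independent marker line will help show whether the transgene is to blame. Should her untreated line now give 1.5, look at growth conditions and your pixel calibration.

Until then, don't pool the datasets or apply a correction factor. Use her line, unstained, for the baseline, and keep the same label across every comparison. Report your 1.5 µm as the length of stained mitochondria, which may overestimate native length.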